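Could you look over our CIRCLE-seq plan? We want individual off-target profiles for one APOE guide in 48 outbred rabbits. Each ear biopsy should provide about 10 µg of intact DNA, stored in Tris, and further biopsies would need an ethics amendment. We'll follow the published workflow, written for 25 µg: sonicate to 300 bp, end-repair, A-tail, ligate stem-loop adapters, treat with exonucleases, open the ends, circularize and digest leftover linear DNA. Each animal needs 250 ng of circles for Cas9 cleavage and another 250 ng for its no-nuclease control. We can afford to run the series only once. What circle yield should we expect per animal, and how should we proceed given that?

Each animal needs 500 ng of circles from 10 µg of DNA, an overall recovery of 5%. The same amount from the standard 25 µg would require only 2%.

The workflow was built around plentiful DNA, where heavy losses can be met by processing more. Only fragments capped by adapters at both ends survive the first exonuclease treatment, only some of those circularize, and every bead cleanup loses material. Intact DNA in Tris is suitable, and rabbit DNA should behave like human DNA in these reactions, but neither fact reduces those losses.

From approximate recollection, 25 µg yields a few hundred nanograms of circles, or about 1–2%. That figure is uncertain, and the decision turns on it. Proportional scaling gives 100–200 ng per rabbit, too little for even the cleavage reaction. Doubling the upper estimate would still leave the pair of reactions short.

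The usual remedies are poorly suited here. More tissue needs an amendment, and pooling animals erases the individual profiles. A shared control would lose each outbred animal's own background and still leave cleavage undersupplied. Whole-genome amplification introduces bias and chimeras, while smaller cleavage inputs sample fewer molecules, so random dropout of weak sites could masquerade as differences between rabbits.

The expected yield is therefore roughly 100–200 ng per animal, with a substantial risk that the plan would consume all 48 samples without giving adequate libraries. The biopsies should be held back while two or three 10 µg aliquots of commercial or surplus rabbit DNA are taken through the workflow and measured fluorometrically after the final digestion. The series should proceed as written only if these consistently exceed 500 ng. In the likelier event that they do not, it should move to the lower-input, tagmentation-based CHANGE-seq method, shown to work on the same practice DNA before any biopsy is committed.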